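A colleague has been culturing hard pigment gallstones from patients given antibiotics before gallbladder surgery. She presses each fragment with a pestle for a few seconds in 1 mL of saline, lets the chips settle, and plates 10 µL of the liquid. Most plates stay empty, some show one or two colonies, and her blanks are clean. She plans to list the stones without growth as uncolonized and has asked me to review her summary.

Those sparse plates show that she is working at the detection limit, where one colony equals 100 colony-forming units per mL. Organisms left in the settled chips could explain some negatives. She should bead-beat retained fragments once in reinforced tubes with metal beads and 1 mL of buffer, starting at 15 seconds and about 8,000 rpm, and plate the slurry. Such a short run probably frees more cells than it kills. The support comes from limited kidney stone work, so she should compare both methods on randomized, equal-mass pieces and report empty plates as "no growth detected."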